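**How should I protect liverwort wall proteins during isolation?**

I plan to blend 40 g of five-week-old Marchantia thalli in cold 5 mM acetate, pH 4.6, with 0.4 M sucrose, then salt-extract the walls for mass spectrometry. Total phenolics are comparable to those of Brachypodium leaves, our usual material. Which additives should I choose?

**Best answer**

You will be mixing compounds and enzymes that living cells keep apart, at a pH that doesn't suit every protective additive. An additive that must lose a proton to react is largely idle in acid, so damage can outrun it.

Here the obvious additive is DTT, of which only about one thiol in 40,000 is reactive at pH 4.6. That, along with wall-bound phenolics and abundant oxidases, probably explains why mature Marchantia extracts turn nearly black despite DTT. Oxidized phenolics can attach to proteins and hinder identification, and the resemblance to Brachypodium in total phenolics is no protection.

Include 1% PVPP and, just before blending, add 10 mM TCEP, which works in acid, alongside 20 mM DTT and protease inhibitors. Readjust to pH 4.6, because TCEP hydrochloride overwhelms this buffer. Do all this before breaking any tissue, since gel filtration won't remove the color afterwards.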